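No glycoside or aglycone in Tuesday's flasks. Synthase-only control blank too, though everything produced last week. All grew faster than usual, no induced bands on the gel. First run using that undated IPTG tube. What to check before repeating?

The IPTG is the prime suspect. Faster growth, no induced bands and a blank synthase-only control all say the cultures weren't induced. Retire that tube and make a fresh 1 M stock from powder (2.38 g made up to 10 mL in water), filter sterilize it, and freeze dated aliquots at −20 °C.

Before committing flasks, split a culture of last week's producer at OD600 0.4 to 0.6 into no IPTG, old IPTG and fresh IPTG at your usual concentration. Run a gel after three to four hours at 30 °C, or overnight at your normal temperature if the bands are usually faint.

- If only the fresh stock works, you have your answer.
- If both work, check Tuesday's notes for a missed addition or dilution error.
- If neither works, suspect plasmid loss or the wrong host. Compare colony counts with and without each antibiotic, confirm it's a DE3 strain if you use T7, and restart from fresh transformants with fresh antibiotics. Also check whether glucose got into the medium.

If time is tight, start the repeat alongside this test with fresh IPTG and starters from the glycerol stocks, rather than Tuesday's cultures. Check for bands the morning after induction, so you know early whether the run is worth finishing.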